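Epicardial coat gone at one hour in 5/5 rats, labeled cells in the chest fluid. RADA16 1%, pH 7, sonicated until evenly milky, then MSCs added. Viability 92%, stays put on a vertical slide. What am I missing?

The milkiness is the likely clue. RADA16 aggregates at pH 7, and sonication gives a slurry that spares cells and clings to glass yet washes off a beating heart. It probably needs to finish assembling in place.

- Skip neutralization. Dilute sonicated 2.5% stock to 1.6 to 2% with sucrose (10% after dilution), mix 1:1 with MSCs in HBSS and apply fresh. MSCs tolerate the resulting pH of 4 to 5 for about an hour, but recheck viability with yours.
- A wet surface is the next suspect. Blot the epicardium, paint thinly, wait about five minutes and close the pericardium over it if possible.
- Before using more rats, compare both preps on wet explanted heart, rocking in 37°C saline for an hour. Crumbling implicates the prep, while intact peeling implicates adhesion. Then confirm retention in vivo an hour after closure.

If both fail, use fibrin sealant as the carrier or an overcoat.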